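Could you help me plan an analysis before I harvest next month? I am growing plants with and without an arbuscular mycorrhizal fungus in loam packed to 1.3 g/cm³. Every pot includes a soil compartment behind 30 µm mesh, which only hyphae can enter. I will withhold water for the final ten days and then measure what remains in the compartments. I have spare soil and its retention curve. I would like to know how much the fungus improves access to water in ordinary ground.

The usual analysis subtracts one treatment from the other, which assumes that water crosses mesh as freely as it crosses soil. Drying loam can disconnect from mesh, leaving controls too wet and inflating the apparent benefit.

This week, pack replicate fungus-free cores 5 cm high at 1.3 g/cm³, laying mesh midway through half of them. Saturate them and install tensiometers 1.25 cm above and below the midplane. Record potentials during evaporation from the top, weighing morning and evening. Plot lower against upper potential for both sets, comparing at similar water loss rates. If the curves coincide across your pots' moisture range, you need no correction.

At harvest, sample outside every compartment as well as inside, because colonized pots may be drier throughout.

Afterward, turn each outside value into an upper potential, read both curves, and turn the answers into predicted inside water contents. Flag values beyond sensor range. Confirm that controls follow the mesh curve. Then ask whether colonized compartments are drier than the mesh-free prediction by more than replication, distance and drying rate could explain. Only that excess suggests added benefit.

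Few soils have been examined this way, so keep either outcome open.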